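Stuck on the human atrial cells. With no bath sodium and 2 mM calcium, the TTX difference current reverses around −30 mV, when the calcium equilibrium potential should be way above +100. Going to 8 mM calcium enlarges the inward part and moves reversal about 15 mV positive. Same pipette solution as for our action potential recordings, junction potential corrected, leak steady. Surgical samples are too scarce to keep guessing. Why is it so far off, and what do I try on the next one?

Your pipette solution is the likely cause. An action potential internal usually contains about 140 mM potassium and 5 to 15 mM sodium, and both leave through sodium channels when the bath is sodium-free. TTX blocks that efflux along with calcium entry, so −30 mV is where the opposing currents cancel. Only a perfectly calcium-selective channel would reverse at the calcium equilibrium potential. Your result in 8 mM supports calcium permeation, since surface charge screening shifts gating but should do little to reversal.

Sodium is more permeant, but potassium is abundant enough to do this alone. For the next sample, I would replace both with impermeant NMDG, using (in mM) 120 NMDG, 20 TEA-Cl, 10 EGTA, 10 HEPES and 4 Mg-ATP, brought to pH 7.2 with aspartic or methanesulfonic acid and adjusted to about 290 mOsm/kg. Avoid NaOH, KOH, CsOH and the sodium salts of ATP, GTP and phosphocreatine, and redetermine the junction potential. Don't fall back on cesium, which also leaves through sodium channels and can hide a small calcium current entirely.

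Keep the bath free of sodium, potassium and cesium, add 5 µM nifedipine, and allow ten minutes for dialysis. Hold at −100 mV, prepulse to −120 mV, and step from −80 to +40 mV before, during and after 30 µM TTX. Use citrate-free toxin, since citrate binds calcium. Start in 2 mM calcium and repeat in 8 mM if the cell lasts. The outward limb should largely disappear, with reversal moving well positive or becoming unmeasurable. One cell from the same sample with the old internal gives you the comparison.

If substantial outward current remains, look at its time course. A fast transient that fades with dialysis suggests residual cell sodium or potassium, so use a larger tip. A slower component suggests drifting potassium current contaminating the subtraction, so add 2 mM 4-aminopyridine and average the control and washout traces.

Try the solutions on Nav1.5-expressing cells or rodent myocytes first, so that any teething problems cost you no human tissue.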